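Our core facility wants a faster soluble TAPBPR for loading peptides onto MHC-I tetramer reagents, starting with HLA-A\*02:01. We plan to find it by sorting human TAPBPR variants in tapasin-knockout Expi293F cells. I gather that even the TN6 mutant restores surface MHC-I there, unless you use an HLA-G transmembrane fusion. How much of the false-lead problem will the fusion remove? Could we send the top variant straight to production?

In your system it removes essentially all of the TN6 rescue. Overexpressed intracellular TN6 rescues effectively despite disrupted binding to folded MHC-I, whereas the TN6 fusion sits near empty vector and the wild-type fusion still rescues. That doesn't translate into a percentage of hits that will make good reagents, because surface rescue remains an indirect measure of exchange.

Here is how I would get to a production candidate.

1. Build the library in the fusion from the start, mutagenizing the interface with MHC-I. This is your main protection against defective editors that look functional.
2. Run empty vector, wild-type fusion and TN6 fusion, reading surface MHC-I 24 hours after transfection.
3. Sort the library for high surface MHC-I. Sort an intracellular version for comparison.
4. Combine substitutions at positions that tolerate mutation, favoring those that enrich more in the fusion.
5. Retest candidates individually, scoring (mutant − vector)/(wild type − vector). Check total and surface TAPBPR so you don't confuse low expression with low activity.
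6. Purify the ectodomains. Monitor fluorescent peptide loading by polarization, starting from a moderately stable placeholder with little spontaneous exchange.
7. Fit one exponential per TAPBPR concentration and compare slopes of apparent rate against concentration.

Good combinations can improve that slope roughly ten- to a hundredfold over wild type on the screened allotype or a close relative. Other allotypes in your catalog may gain nothing, so measure exchange on each one you intend to offer.

The fusion can also miss real catalysts. The chicken version doesn't rescue HLA-A\*02:01, for example, although the purified protein catalyzes exchange.

Screen with the fusion, keep the purified-protein assay in your budget, and scale up the variant with the best measured exchange on the allotypes you need.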